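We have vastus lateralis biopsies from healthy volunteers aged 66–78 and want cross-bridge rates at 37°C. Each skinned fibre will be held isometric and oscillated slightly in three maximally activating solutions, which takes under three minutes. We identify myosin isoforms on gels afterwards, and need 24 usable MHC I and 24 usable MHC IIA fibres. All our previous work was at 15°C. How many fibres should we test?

Plan on 73–78 fibres. The reputation of IIA fibres for failing when warm would suggest hundreds, but that fragility appears to depend on protocol. Expect to exclude only about 5% of either type if you adopt these precautions together.

1. Fix both ends with glutaraldehyde and put fresh T-clips on the fixed regions.
2. Include 5 mM ATP, 15 mM creatine phosphate, creatine kinase and 1 mM dithiothreitol.
3. Activate maximally once at 15°C at a sarcomere length of 2.65 µm, then relax and reset that length.
4. Warm in relaxing solution over 1–2 minutes, and limit oscillations to 0.05% of fibre length.

Exclude fibres that fit poorly or lose over 10% of their tension across a sweep.

Your limiting type is MHC I, at roughly 35% of fibres. You therefore need 24/(0.95 × 0.35), or 73, rising to 78 with a cautious 12% loss.

These expectations rest on one experienced laboratory's work, so track your own exclusions and add spares for preparation breakages. If exclusions clearly exceed 12%, inspect fixation and handling before cooling.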